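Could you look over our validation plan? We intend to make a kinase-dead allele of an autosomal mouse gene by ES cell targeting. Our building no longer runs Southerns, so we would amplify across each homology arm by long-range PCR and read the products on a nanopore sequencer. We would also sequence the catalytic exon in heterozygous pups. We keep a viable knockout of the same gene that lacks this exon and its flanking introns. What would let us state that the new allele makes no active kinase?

Cross the finished knock-in line to your knockout, and sequence the catalytic exon in pups that inherit both alleles.

Your long amplicons, like Southern fragments, report only local structure. A targeted chromosome can carry a tandem duplication of tens of kilobases, with a perfectly built mutant copy next to a normal one, and such an allele can make both proteins. Ordinary heterozygotes yield normal reads anyway, so those reads would not alarm you.

Identify the right pups with one PCR for the knock-in and another for the deletion junction. Do not select them by loss of the normal band, because that would discard exactly the animals you need to notice.

Then amplify the exon with primers that recognize both versions and sit inside the region the knockout lacks. All the product must now come from the targeted chromosome.

If you see only mutant sequence, replacement is established and you can move to kinase assays. If normal sequence persists, repeat on fresh DNA, and if it is still there, make the line from another clone.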